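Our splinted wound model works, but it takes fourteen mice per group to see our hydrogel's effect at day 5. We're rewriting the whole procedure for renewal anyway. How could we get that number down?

The biggest saving is usually pairing: put hydrogel on one wound and vehicle on the other in each mouse, randomising sides. If you currently use two groups of fourteen with one wound each, a within-mouse correlation of 0.5 would bring you to roughly nine or ten mice in total. This only works if the gel acts locally. If it releases something that circulates, keep separate groups and average two wounds per mouse.

Then reduce the noise, since cutting the standard deviation by 30% roughly halves the numbers.

- Secure splints with both glue and six to eight sutures, check daily and predefine exclusions, because loose splints let wounds contract.
- Standardise age, surgeon, gel volume and dressing, and avoid skin in active hair growth.
- Photograph at a fixed distance with a scale and trace blind. If gel obscures the edge, use the histological epithelial gap.
- Measure on days 3, 5 and 7 and fit a mixed model with starting area as a covariate.
- Write in identical warming and analgesia for every animal. Buprenorphine is a sensible choice, as NSAIDs and local anaesthetics can alter healing.

Before committing, estimate the variance and correlation from your existing data and rerun the power calculation. Add 10 to 15% for splint failures, and request a small pilot to check that gel stays on its own side under separate dressings.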